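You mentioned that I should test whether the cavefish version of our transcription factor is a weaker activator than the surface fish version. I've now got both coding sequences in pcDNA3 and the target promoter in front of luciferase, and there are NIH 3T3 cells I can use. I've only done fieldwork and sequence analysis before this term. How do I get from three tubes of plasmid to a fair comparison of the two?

Use a dual luciferase assay, comparing both versions at several doses. You also need empty pcDNA3 and a Renilla luciferase plasmid, such as pRL-TK, to correct for transfection efficiency.

1. Prepare transfection-grade DNA in parallel and sequence it, checking that both constructs have matching Kozak sequences and any tags.
2. Ask someone to teach you cell culture. Seed about 40,000 cells per well in 24-well plates, in DMEM with 10% calf serum.
3. The next day, use a lipid reagent to transfect 200 ng reporter, 20 ng Renilla and 0, 10, 30, 100 or 250 ng of either factor, topping up to 500 ng with empty pcDNA3. Make master mixes for two sets of triplicate wells.
4. Lyse one set after about 9 hours and the other at 24, and read with a dual luciferase kit. Divide firefly by Renilla, then by the zero-dose ratio for that time.
5. Repeat on at least three days, including a second DNA prep. Each day counts as one replicate.
6. Compare protein levels by western blot at your chosen dose and time, ideally using a shared tag, since less protein can mimic a weaker activator.

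Pilot the surface version first, and compare where its signal is clearly above background and still rising with dose. The response can saturate by 24 hours, letting a weaker activator catch up. The best time varies between systems, so move later if 9 hours gives too little signal. If it does nothing even by 48 hours, check transfection with GFP. If that works, you may need a partner factor or a fish cell line.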